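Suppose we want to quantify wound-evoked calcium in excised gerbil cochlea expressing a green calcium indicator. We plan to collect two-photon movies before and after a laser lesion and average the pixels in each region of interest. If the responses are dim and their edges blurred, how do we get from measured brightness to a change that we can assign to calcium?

Write the measured brightness as F = G + B, where G is indicator light and B is everything else. Subtracting the pre-lesion baseline gives

ΔF = ΔG + ΔB.

The usual reading assumes ΔB = 0. In excised mouse cochlea that can fail, because indicator-free tissue can brighten after damage for about as long as averaged GCaMP responses. In gerbil, ΔB therefore needs measuring. Timing and blockers cannot be trusted to separate the terms, since signals driven by one pathway can share both properties.

Without indicator, G = 0, so ΔF(control) estimates ΔB. Obtain it by ablating several sites in about three age-matched, indicator-free gerbils, using identical settings and analysis. Then

ΔG ≈ ΔF(indicator) − ΔF(control).

Use raw changes, because dividing each by its own baseline puts them on different scales. The estimate is rough, as preparations vary and the contributions may not simply add.

If the control term is negligible, use the ordinary analysis. Otherwise, measure it in every condition, restrict analysis to verified expressing cells, and accept only an excess clearly beyond the control's variation as calcium.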